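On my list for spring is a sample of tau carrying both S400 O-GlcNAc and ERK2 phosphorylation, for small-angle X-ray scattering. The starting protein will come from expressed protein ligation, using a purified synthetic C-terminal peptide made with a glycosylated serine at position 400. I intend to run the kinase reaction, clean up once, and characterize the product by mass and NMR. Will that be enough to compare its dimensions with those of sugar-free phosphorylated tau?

The question is whether I have any unglycosylated molecules to remove. I would if the sugar came from O-GlcNAc transferase, which modifies tau incompletely. Then I'd enrich on C8 and recycle the poor fractions before phosphorylation, because limited evidence with S262A tau shows no enrichment detectable by MALDI-TOF afterward.

Here, every full-length ligation product contains the synthetic glycopeptide. S400 is already fully occupied, and purified ERK2 won't remove the sugar. An enrichment step would have nothing to select and would only lose protein.

I'll confirm the starting mass, then incubate 100 µM tau with activated ERK2 and Mg-ATP at 37°C for five hours. The sugar-free comparison protein gets identical treatment. Both will be heated, centrifuged, desalted and lyophilized.

I'll count phosphates at 80 Da apiece and compare sites by NMR, remembering that glycosylated S400 cannot accept phosphate. That will tell me how closely matched the scattering samples are. Routine cleanup is sufficient, so I'm keeping the plan as written.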